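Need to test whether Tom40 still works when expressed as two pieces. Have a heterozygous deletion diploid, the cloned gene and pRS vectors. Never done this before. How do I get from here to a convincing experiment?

Use a plasmid shuffle. Tom40 is essential, so the test is whether the two pieces can replace it.

1. Clone TOM40 with about 500 bp upstream and 300 bp downstream into pRS316. Transform the diploid, sporulate, and dissect to get a deletion haploid that cannot grow on 5-FOA.
2. Choose three or four split sites in loops of the barrel, using the cryo-EM structure.
3. Put the halves in pRS314 and pRS315, markers permitting, each with a promoter, start codon, stop codon and terminator. Avoid overlapping coding sequence if you can, as it can recombine into intact TOM40. Leave the extreme C terminus untagged, as it lies near the sorting signal.
4. Transform the pairs, alongside full-length TOM40, empty vectors and each half alone.
5. Spot three transformants of each on 1 g/l 5-FOA at 25 and 30°C, allowing a week. Freeze survivors promptly. Grow them and the control without leucine and tryptophan at every stage, including the final culture for mitochondria. Viability alone won't hold both plasmids if the halves overlap, and recombinants can spread overnight in rich medium. Endpoint spot tests can use rich plates.
6. Confirm by PCR and western that intact Tom40 is absent and both pieces are present. Repeat the western on each mitochondrial prep.
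7. Compare growth on glucose and glycerol at 25, 30 and 37°C, then check TOM assembly by digitonin blue native PAGE and run an import time course with Su9-DHFR.

Rescue that needs both halves, with no full-length protein, is the convincing result. If nothing grows, check expression before the shuffle, then try 2-micron vectors, other split sites or an overlap, which the pieces may need for stability.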